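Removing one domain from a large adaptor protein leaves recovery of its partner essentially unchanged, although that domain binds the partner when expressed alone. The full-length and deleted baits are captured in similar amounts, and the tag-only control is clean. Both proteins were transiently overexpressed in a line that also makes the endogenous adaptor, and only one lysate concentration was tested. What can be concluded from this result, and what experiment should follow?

You can conclude that the domain is sufficient to associate with the partner, and that deleting it doesn't reduce recovery under these conditions. You can't yet say that it is dispensable in the full-length protein. Three explanations are worth separating.

1. The assay may be saturated. Overexpressed bait can capture nearly all the available partner even after a large loss of affinity. Blot the unbound fraction, since depletion by both baits would point to this.
2. Endogenous adaptor may bridge the interaction. If the adaptor oligomerises, the deleted bait can bring down an intact copy with partner attached. Blot your existing eluates with an antibody against the adaptor, ideally one recognising the deleted domain.
3. There may be a second contact, either direct or through another protein. Alternatively, the domain may be masked in the full-length adaptor and normally contribute little. If the adaptor has repeated domains and folds back on itself, the deletion could also expose similar sites that offset the one lost.

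The next experiment I'd do is a titration in cells lacking the endogenous adaptor. Use a CRISPR knockout pool, or siRNA with resistant constructs, and express the full-length and deleted baits near endogenous levels. Include the isolated domain and the tag alone. Test four or five threefold lysate dilutions, keeping the volume and the ratio of beads to lysate protein controlled, and quantify partner per captured bait on unsaturated blots across three experiments. If the partner is still depleted, preload a small, fixed amount of bait onto beads and titrate untransfected knockout lysate over it.

If the deletion loses binding only at low concentrations, the domain contributes affinity that overexpression concealed. If it loses binding only when the endogenous adaptor is removed, bridging is the likely explanation, so run parental cells alongside. If the curves still overlap, or the deletion binds better, map the other site using short fragments, which escape masking, then mutate both sites singly and together. To test for masking, repeat the comparison with an independent opening mutation in both baits, if one is known.

A point mutation in the partner that abolishes binding to the isolated domain is a useful shortcut. If that partner still binds the full-length adaptor, you have good evidence for another contact. If it binds neither bait and you have excluded bridging, another site probably recognises the same motif.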